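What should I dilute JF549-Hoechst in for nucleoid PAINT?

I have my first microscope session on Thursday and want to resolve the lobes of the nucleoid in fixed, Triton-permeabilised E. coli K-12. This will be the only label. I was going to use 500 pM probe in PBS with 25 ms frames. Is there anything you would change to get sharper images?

Change the buffer. PBS works, but your probe is brighter in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 once the MEA is in. Localisation uncertainty will fall, though by less than the third expected with JF503-Hoechst. Binding events last about as long, so keep your 25 ms frames. Don't just add MEA to PBS, as the improvement could come from the pH, salt or Tris. With no photoactivatable protein for the thiol to impair, you should use the full recipe on Thursday.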